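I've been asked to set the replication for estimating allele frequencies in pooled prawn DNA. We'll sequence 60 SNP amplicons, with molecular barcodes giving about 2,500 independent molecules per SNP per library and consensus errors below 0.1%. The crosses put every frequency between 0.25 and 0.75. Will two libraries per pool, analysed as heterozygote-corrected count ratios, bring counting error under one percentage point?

Replication only helps if the ratio is centred correctly, and false signal for either allele pulls it toward the middle. With iPLEX areas, probably because baseline noise gets counted, the pull can be large enough that I'd subtract the area uncertainties and anchor pools to all three genotype means.

For that, the false signal must be an appreciable share of the total. Here I'm counting molecules, with hundreds of each allele and at most a few misread. These are the ordinary conditions for a binomial proportion.

At the worst case of 0.5, 5,000 molecules give a standard error of sqrt(0.25/5,000), or about 0.7 percentage points. I'll book two libraries per pool and use the count ratios with the heterozygote correction as planned.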